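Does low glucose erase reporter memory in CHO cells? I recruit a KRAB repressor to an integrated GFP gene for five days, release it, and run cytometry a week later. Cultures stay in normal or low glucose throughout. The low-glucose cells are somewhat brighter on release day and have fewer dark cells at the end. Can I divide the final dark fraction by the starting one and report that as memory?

Best answer: Not yet. Your cultures differed before release, and weak initial silencing can pass for forgetting. Division rescales the counts but cannot equalize the starting chromatin. Fission yeast shows this problem in low glucose, though the cause in your cells may differ.

Set an off gate at the 99th percentile of GFP-negative cells, then compare whole release-day histograms with silenced and unsilenced controls. If the shift holds, report weaker initial silencing and leave memory unresolved. Use your ratio only when baselines match, comparing by doublings as well as days.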